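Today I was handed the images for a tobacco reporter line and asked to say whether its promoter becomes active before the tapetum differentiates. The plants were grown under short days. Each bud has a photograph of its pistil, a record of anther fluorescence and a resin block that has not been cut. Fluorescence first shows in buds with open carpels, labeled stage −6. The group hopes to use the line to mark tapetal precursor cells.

I should cut the blocks and score each bud's anthers independently of its carpels before calling this a precursor marker. The claim depends on the tapetum being absent, and open carpels cannot tell me that. They close so gradually that, under short days, the inner tapetum is present for about two days before they fuse. A promoter that switches on after differentiation could give exactly these pictures.

I need one row per bud, with fluorescence, inner tapetum, outer tapetum, fusion confirmed in section, and pistil length. Pistils under 3 mm will be measured from the sections. I will then plot each feature against length, keeping any buds that disagree with their stage labels.

If fluorescence consistently appears in buds lacking both parts of the tapetum, early activation is supported, though I still need to locate the glowing cells. If it appears only once the inner tapetum is visible, I cannot claim that it comes first. I won't simply shift the labels by two days, because that estimate comes from a single cultivar. Our own sections must settle the order.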